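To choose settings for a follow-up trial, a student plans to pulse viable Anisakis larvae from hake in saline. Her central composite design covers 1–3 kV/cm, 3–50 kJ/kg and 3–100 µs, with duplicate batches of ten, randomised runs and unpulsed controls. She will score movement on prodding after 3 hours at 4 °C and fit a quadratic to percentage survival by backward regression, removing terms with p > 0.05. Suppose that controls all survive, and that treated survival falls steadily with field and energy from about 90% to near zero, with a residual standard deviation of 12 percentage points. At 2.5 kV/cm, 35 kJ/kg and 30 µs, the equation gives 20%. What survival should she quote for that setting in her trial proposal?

Response-surface methods grew up around continuous process yields, and they rely on a smooth response with fairly even scatter. Do counts of ten larvae behave well enough? They are bounded, so a quadratic can distort the flat region near zero. Here, though, survival falls steadily and 20% is above that floor. Binomial scatter for ten larvae at 20% is about 13 percentage points, so a residual of 12 leaves little sign of serious misfit.

Could backward selection have fitted noise? It may keep or drop a marginal term by chance, but the roughly 90-point trend dwarfs the scatter. Her setting also lies well inside the design, no more than halfway from the centre to the limit on any factor. Marginal terms should move that prediction by only a few points, whereas it would take a shift of perhaps 15 to 20 to change her view of the setting. With roughly thirty batches contributing, I estimate a standard error of about four or five points.

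I would have her quote about 20% survival, with a rough uncertainty of 10–30% for the mean, defined as movement after three hours at 4 °C in saline-treated larvae. Individual batches will commonly contain zero to four survivors.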